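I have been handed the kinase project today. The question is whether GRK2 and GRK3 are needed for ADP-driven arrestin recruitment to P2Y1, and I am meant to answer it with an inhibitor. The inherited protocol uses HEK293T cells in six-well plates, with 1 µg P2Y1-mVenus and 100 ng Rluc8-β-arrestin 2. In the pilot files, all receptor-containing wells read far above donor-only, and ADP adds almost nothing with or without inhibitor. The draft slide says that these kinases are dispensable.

I should find a lower receptor dose before testing the inhibitor again. P2Y1 signals without ligand, and at this excess it may have recruited most of the available arrestin already. I cannot measure inhibition of an ADP response that is missing from the control, so the slide has to wait.

I'll leave arrestin at 100 ng and step receptor through 1,000, 300, 100, 30, 10, 3 and 1 ng, with empty vector making up the difference. This is only a search range, but it must be wide enough to escape saturation. Separate wells from each transfection will get vehicle, 10 µM ADP or 1 µM MRS2500 for 15 minutes. My readout is the acceptor/donor ratio with ligand minus that with vehicle.

If I'm right, the inverse agonist will give a negative value at the top, which will fade as a positive ADP value appears further down. Resting BRET should decline while luciferase output stays level. I'll take the dose with the biggest dependable ADP increase and do the kinase comparison there, giving inhibitor-treated cells their own baseline.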